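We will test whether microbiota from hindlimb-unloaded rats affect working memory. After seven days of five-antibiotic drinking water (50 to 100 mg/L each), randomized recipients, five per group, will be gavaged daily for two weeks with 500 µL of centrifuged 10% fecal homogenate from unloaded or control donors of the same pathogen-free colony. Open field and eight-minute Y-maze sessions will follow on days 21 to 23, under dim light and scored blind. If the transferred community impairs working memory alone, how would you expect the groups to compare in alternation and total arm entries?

I start with what each number reflects. Alternation is the share of consecutive triplets of entries that visit all three arms, so it depends on the rat remembering where it has just been. Total entries mainly reflect activity and willingness to explore. Because alternation is divided by entries minus two, the measures can move separately, provided the animals make enough choices.

Could antibiotics and two weeks of gavage leave the rats unwell enough to confuse this? Both groups receive the same drugs, handling and volume, with material from the same pathogen-free colony, so any procedural malaise should be shared. To create a false difference, the unloaded donors' material would have to cause sickness of its own, which would show in body weight, open-field distance and entries, and would fall outside a purely cognitive effect. Shared malaise would matter only if it cut exploration to a handful of entries. With these modest antibiotic concentrations ending two weeks earlier, and eight minutes in dim light, that seems unlikely.

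I also wonder what survives centrifugation. A gentle spin removes debris and leaves bacteria suspended, whereas a hard spin would pellet them and leave mainly soluble products. I'd keep it to a few hundred g for a few minutes. That is the usual purpose of the step, and your premise is that the community does transfer, so it doesn't alter my prediction.

I expect recipients of unloaded-donor microbiota to show a lower alternation percentage, with total arm entries similar to controls. As a rough guide, controls might alternate at 65 to 75%, with impaired rats falling toward 50%, the chance level when a rat chooses between the two other arms. Open-field distance and centre time should also be similar. Lower alternation with preserved activity would support a selective effect on spatial working memory.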